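A default setting is seldom equally close to every candidate's optimum, and so it can decide a comparison.

Consider software that locates genes. It is trained on known examples, each bordered by extra DNA. Long borders can make one program markedly worse at identifying coding segments while leaving another nearly unchanged. The reason is unknown, so the length must be tested for each program.

Consider also fuels for making protein in yeast extract. Removing small molecules from the extract favours creatine phosphate, whereas leaving them in can favour a sugar phosphate, probably because its breakdown depends on them. In each case, a preparatory choice is easily mistaken for a difference in merit.

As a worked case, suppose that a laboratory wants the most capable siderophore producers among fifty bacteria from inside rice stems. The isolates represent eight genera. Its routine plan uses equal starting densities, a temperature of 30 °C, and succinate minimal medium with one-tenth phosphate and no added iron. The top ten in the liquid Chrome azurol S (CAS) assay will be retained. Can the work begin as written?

Eight genera will meet one default diet, which should flatter those best adapted to it. The strains correspond to the programs or fuels, and succinate to the border length or extract treatment. Excellent producers could end up among the forty discarded.

The analogy cannot say which ones. It is known from soil bacteria that a single carbon source can conceal strong production, as succinate seems to for one Rhodococcus and glucose does for one Pseudomonas. Whether stem isolates change rank must be tested.

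The laboratory should therefore grow each strain separately on succinate and 20 mM glucose, and ideally on 5 mM benzoate. It should also compare full phosphate, about 70 mM, with the reduced level, which protects CAS but can lower production almost threefold. Full-phosphate supernatants and their blank are diluted fivefold in water for assay. The ten strains should be chosen on their best dilution-corrected titers, with close values treated as ties.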